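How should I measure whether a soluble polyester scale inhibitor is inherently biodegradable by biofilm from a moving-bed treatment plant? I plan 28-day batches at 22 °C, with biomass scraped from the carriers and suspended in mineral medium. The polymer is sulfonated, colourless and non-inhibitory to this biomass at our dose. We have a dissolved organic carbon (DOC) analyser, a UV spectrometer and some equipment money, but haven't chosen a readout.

**Best answer:** Most people would worry about poisoning the microbes, but your dose is non-inhibitory.

I'd be more concerned that both your instruments would only register disappearance. When several processes move one reading, assigning it all to your favourite exaggerates that one. Cells entering division, for instance, can gain weight faster, but the excess probably comes from solutes taken up during swelling, so weighing overstates their biosynthesis.

In your bottles, the extra process would be attachment to biomass or glass. You could announce that the polymer is destroyed when much of it has only moved. For scraped biofilm this is a suspicion, drawn from limited evidence in activated sludge.

There, a soluble polyester can pass the Zahn-Wellens test's 3-hour adsorption check and still lose far more DOC than is biodegraded, probably because fragments sorb as they appear. An early check therefore can't clear you.

Spend the money on sealed pressure-sensor bottles with CO₂ traps. Start at inherent-test loading, 100–500 mg/L solids and 2.5–4 mg solids per mg test carbon, with ample headspace oxygen, blanks and a biodegradable reference. Measure initial and final DOC in those bottles too. High removal with blank-corrected oxygen uptake below 60% of theoretical demand would suggest removal without mineralization, so let oxygen decide your conclusion.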